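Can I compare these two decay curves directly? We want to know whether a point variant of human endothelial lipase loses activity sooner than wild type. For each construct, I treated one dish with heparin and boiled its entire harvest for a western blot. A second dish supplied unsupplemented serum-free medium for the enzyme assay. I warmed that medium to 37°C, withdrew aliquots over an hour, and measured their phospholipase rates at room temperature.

You can compare them with an ordinary decay fit. The detail worth checking was which dish supplied the assay material. Soluble endothelial lipase can lose activity more than one and a half times as fast when warmed to 37°C with 1 U/ml heparin. If heparin had followed the enzyme into the incubation, particularly in unequal amounts, you would have needed to match it and measure its contribution before blaming the mutation.

Your heparin-treated harvests all went to the blot. The activity samples came from separate dishes, so there is no carryover to account for.

Subtract the blank from each rate, drop readings close to background, and plot the natural logarithm of the rate against incubation time. The slope is −k, and the half-life is ln(2)/k. If either plot bends, interpolate the time at which each construct reaches half its starting activity. Compare variant and wild type prepared side by side, then repeat with fresh transfections. A consistently shorter half-life supports lower stability of the variant in this medium.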